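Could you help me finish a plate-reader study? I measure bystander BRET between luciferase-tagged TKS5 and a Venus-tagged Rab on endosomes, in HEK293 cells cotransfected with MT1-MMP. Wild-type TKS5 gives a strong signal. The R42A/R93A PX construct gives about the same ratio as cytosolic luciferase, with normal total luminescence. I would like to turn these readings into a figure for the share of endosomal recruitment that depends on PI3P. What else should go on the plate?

The essential additions are R42A alone and R93A alone. Your construct disables two separable activities, and a plate reader cannot distinguish them any better than a microscope can. R42A takes away detectable phosphoinositide binding while leaving MT1-MMP association and most recruitment. R93A leaves most lipid binding while taking away association and recruitment. Your present readings would suggest nearly total lipid dependence when it is probably modest.

1. Validate both single mutants with lipid strips and MT1-MMP co-immunoprecipitation, using full-length TKS5 and the isolated PX domain. Each should keep one activity, which also argues against gross misfolding. Normal luminescence only tells you that the fusion is expressed.

2. Run wild type, both singles, the double and cytosolic luciferase together. Match donor and acceptor levels, and confirm equal MT1-MMP by blot, since more of it can drive more recruitment.

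3. Subtract the cytosolic control's ratio from each reading to get net BRET. Calculate the fractional loss as 1 − (net BRET of mutant ÷ net BRET of wild type). Use R42A for your lipid estimate. Treat it as approximate, and don't expect the two single-mutant losses to sum to one.

4. Read wild-type wells before and for 15 minutes after adding 6 µM SAR405, alongside vehicle. This removes endosomal PI3P without altering TKS5, and covers the possibility that strips missed residual bilayer binding by R42A. A PI3P probe should lose signal, while a reporter for another lipid should hold steady.

5. Compare full-length MT1-MMP with a version lacking its cytosolic tail, in cells confirmed to have no endogenous MT1-MMP. Any native protein could make the tail look nearly dispensable.

Report both inputs if the inhibitor resembles R42A and the tail deletion resembles R93A. State that your estimate applies with MT1-MMP overexpressed. Evidence at native levels is thin, so titrate MT1-MMP down to see whether lipid matters more. Describe the interaction as an association, because direct binding has not been established.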